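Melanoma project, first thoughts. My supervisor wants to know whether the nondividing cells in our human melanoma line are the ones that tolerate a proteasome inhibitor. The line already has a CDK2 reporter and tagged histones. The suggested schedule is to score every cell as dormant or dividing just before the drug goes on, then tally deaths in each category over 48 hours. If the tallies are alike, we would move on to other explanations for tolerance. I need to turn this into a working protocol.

Each death tally comes from cells that are labeled at one moment and then spend two days responding to a drug. In nontransformed human epithelial cultures, that response to stress includes many cyclers rapidly going quiescent. For melanoma I'll assume that labels can shift as well, and leave protection open. Similar tallies could just mean that both categories ended up dormant.

So I have to keep reading the reporter. I'll collect its cytoplasmic/nuclear ratio every 12 minutes, over a day of baseline and the whole exposure. Daughters staying at 0.5 or lower from 3 hours after anaphase, or a fall below 0.6 without mitosis, will mark conversion. Then I can plot lineage survival separately for the initially dormant, the converters and the persistent dividers.

Cells killed too early to convert could make conversion look beneficial, so I'll repeat the analysis on lineages alive at hour 12, using their class then and only later deaths. A p21 knockout under drug and vehicle gives a cross-check with fixed groups, bearing in mind that p21 also affects apoptosis.

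Tomorrow I'll order the guides and reserve a continuous three-day run.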